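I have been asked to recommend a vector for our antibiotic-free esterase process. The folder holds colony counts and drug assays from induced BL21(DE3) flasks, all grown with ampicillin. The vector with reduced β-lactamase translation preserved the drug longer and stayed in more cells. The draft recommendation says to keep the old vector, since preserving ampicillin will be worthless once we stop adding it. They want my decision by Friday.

That recommendation assumes selection caused the gain. But the new vector also makes less marker protein, and that saving could matter even beside heavy esterase production. I could be rejecting an advantage that would survive intact in our process.

I need antibiotic-free flasks before signing. I will grow both vectors with and without ampicillin, each induced and uninduced, sampling at induction, every few hours and overnight. Retention is selective colonies divided by plain-agar colonies, using a dose that kills the host but lets both constructs plate fully.

Then I will subtract old retention from new in each medium. Similar gains would make the benefit independent of selection and favor switching. If the gain shrinks without ampicillin, selection contributes, and only the remainder counts for us. I will also check the assays for when the drug actually stopped being inhibitory.

For now, lower burden is my leading hypothesis, though unproven. Loss may only be delayed, so I will decide on retention at our harvest time and measure esterase yield before promising more product.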